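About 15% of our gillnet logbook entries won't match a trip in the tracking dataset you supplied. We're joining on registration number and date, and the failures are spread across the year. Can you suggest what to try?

My first suspect is the date join, since a logbook date may mean setting, hauling or landing, and may differ from the tracked trip's date. Try matching on vessel and whether the date falls between departure and return, using the same time zone. Then allow a day either side for the leftovers, reviewing any that fit two trips.

Counting failures by vessel and viewing the positions for about 20 of them should separate the other causes:

- If a vessel never matches, standardise spaces, case and leading zeros in its registration. If it is still absent, it may be untracked, as many small gillnetters are.
- If it stops matching from a particular date, check the fleet register for a new number, and link through a permanent identifier.
- If positions exist but no trip does, short inshore outings may be lost to a harbour buffer or minimum trip duration. Those trips need rebuilding with smaller thresholds.
- If there are no positions that day, suspect a reporting gap or a mistyped date, and check sales notes.
- If a landing falls midway through a tracked trip, a gap may have hidden a port call and merged two trips. Split it if the vessel vanishes inbound and reappears outbound with time to have landed.

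Keep whatever remains unmatched in your totals at its logbook area, because dropping it would probably underrepresent small inshore boats. You can also send us a few failed registrations and dates to check against the raw positions.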